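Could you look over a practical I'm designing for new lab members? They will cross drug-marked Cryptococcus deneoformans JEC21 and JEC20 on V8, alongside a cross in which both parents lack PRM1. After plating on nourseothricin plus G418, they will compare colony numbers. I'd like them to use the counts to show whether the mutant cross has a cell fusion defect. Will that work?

Yes, plate and count. Low counts mislead in this strain pair when both parents lack KAR5, since colonies fall while joined cells fuse about normally. Counts also overstate the defect when only one parent lacks PRM1. Your cross lacks PRM1 on both sides, where few colonies correctly flag a membrane fusion defect that fluorescence and electron microscopy confirm. The trainees need no extra imaging.

1. Mix equal numbers of each parent and spot replicate mutant and wild-type patches on the same batch of V8.
2. Harvest all patches at your usual time into equal volumes.
3. Plate dilutions on double-drug and nonselective agar, including a concentrated mutant sample because colonies will be scarce.
4. Plate each parent alone on both drugs to check the selection.
5. Correct for dilution, divide double-resistant colonies by total colonies, and express the mutant value relative to wild type.

Have them report that relative yield and read the drop as the fusion defect caused by losing PRM1 from both parents.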